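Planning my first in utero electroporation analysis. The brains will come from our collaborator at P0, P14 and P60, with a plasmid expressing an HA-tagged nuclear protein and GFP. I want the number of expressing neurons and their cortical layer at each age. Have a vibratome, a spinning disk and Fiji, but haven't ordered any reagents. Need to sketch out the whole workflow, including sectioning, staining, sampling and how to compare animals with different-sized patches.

I'd stain free-floating sections for HA and GFP, count HA-positive neuronal nuclei, and compare the percentage in each layer per animal. GFP finds the patch, but the two proteins may not persist equally, so it can't stand in for HA.

- Ask your collaborator for the same electroporation day and region throughout, since timing determines the layers labelled. Aim for five or six brains per age from at least two litters. Check the promoter too, as CAG lasts much better than CMV.
- Have the brains perfused with 4% PFA, postfixed overnight at 4°C and shipped in PBS with azide. Immersion is adequate at P0.
- Cut 60 µm coronal sections into four ordered series, embedding P0 brains in 3 to 4% low-melting agarose.
- Order rabbit anti-HA, chicken anti-GFP, rat anti-CTIP2, mouse anti-NeuN, cross-adsorbed secondaries, donkey serum, Triton, DAPI and antifade mountant. Use CTIP2 to locate layer 5, and NeuN on a second series, remembering that it is weak in immature neurons.
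- Block in 5% serum with 0.3% Triton. Start with primaries at 1:500 overnight at 4°C and secondaries at 1:500 for two hours at room temperature. Pilot one brain per age, with the opposite hemisphere as your negative control.
- Image every fourth section through the patch from a random start, tiling from pia to ventricle at 20x with 1 to 2 µm steps.
- Draw layers with the HA and GFP channels hidden, then count through the stacks using Fiji's Cell Counter, excluding nuclei touching one cut face. At P0, use ten equal depth bins as well, because neurons may still be migrating.

Multiplying counts by four estimates the total per brain, but this largely reflects electroporation efficiency, and density falls as the cortex grows. Layer percentages are therefore your fairest comparison, with the animal as your replicate. If you want to claim that the protein changes positioning, request GFP-only controls now.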